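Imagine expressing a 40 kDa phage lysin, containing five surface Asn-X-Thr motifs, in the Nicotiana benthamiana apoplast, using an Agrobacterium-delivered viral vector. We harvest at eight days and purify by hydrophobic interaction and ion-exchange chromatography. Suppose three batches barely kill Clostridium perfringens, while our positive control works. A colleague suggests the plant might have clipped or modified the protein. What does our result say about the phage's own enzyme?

At first sight, three inactive batches and a working control suggest that we have a poor lysin. However, the phage makes its enzyme in bacterial cytoplasm, whereas ours passed through the plant secretory pathway, where Asn-X-Thr motifs are readily glycosylated. With five exposed sites, some probably carry glycans that could obstruct folding, catalysis or wall binding. Apoplastic proteases could also separate its domains, and either problem would recur in every batch. We should check its mass for glycans and clipping, then assay an Asn-to-Gln version alongside the original made in E. coli. Our colleague's concern holds: this preparation is barely active, but the phage's own enzyme may work perfectly well.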